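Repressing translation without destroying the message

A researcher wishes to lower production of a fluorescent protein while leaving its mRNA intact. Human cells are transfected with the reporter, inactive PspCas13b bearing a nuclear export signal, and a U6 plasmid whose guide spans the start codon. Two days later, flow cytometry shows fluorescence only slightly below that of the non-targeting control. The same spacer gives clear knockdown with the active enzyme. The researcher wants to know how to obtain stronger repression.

The conventional design relies on the export signal to put Cas13 beside the ribosomes, but that signal does not ensure that the guide follows. U6 transcripts are mostly retained in the nucleus. The little that reaches the cytoplasm may support cleavage yet be too scarce to keep start codons occupied, so repression ranges from partial to absent.

The remedy is to keep the protein and express the guide from a modified U1 cassette, whose transcripts are capped and exported. The cassette begins with about 400 bp of the human U1 promoter. Transcription should start on adenosine, since guanosine works less well and pyrimidines scatter initiation. The 30-nucleotide spacer and then the direct repeat replace the whole snRNA body, including stem-loop 4 and the Sm site, a signal for nuclear re-import. About ten nucleotides of native downstream sequence follow, and then the U1 3′ box, which forms the end without a terminator or polyadenylation signal.

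Support for this approach rests mainly on transient reporter assays. The gain should therefore be measured by running one spacer from both promoters, each with a matching non-targeting control.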